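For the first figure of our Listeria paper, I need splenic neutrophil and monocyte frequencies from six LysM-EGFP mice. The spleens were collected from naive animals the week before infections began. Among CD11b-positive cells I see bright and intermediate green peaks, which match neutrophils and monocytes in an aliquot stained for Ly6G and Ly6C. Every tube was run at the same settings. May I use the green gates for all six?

Yes, go ahead. Brightness stops distinguishing these cells during established splenic Listeria infection, when neutrophils and inflammatory monocytes come to express similar amounts of EGFP. Your animals were never infected, so the resting distinction applies, and your stained aliquot agrees with it.

Gate live, single, CD11b-positive cells and exclude the EGFP-negative events. Put the boundary in the valley between the two green peaks and apply it to all six files. Count the bright cells as neutrophils and the intermediate cells as monocytes, then report each as a percentage of live splenocytes per mouse.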